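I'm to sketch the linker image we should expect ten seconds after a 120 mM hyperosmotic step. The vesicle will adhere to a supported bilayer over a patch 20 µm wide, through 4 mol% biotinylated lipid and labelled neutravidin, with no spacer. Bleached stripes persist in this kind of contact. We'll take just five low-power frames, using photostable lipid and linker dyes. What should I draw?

Most people would ask about fading, but five dim exposures of stable dyes make that minor.

The weaker link is predicting forced behaviour from unforced behaviour. A susceptibility can go unseen until something leans on it. Certain antisense drugs barely hurt glucose-fed liver cancer cells but kill them in galactose, probably because damaged mitochondria then become indispensable. The persistent stripe is my glucose result, and would have me wrongly drawing an evenly bright disc, with bonds snapped where they stood.

Stretch at a blister drives bonds much harder than diffusion, and even packed ones slide away whole. I'll draw dark holes without prominent rims in a slightly enlarged, evenly bright patch. Dense, short bonds make the holes small, closely spaced and peripheral, so I'll leave the centre intact. In the real frames, I'll check for lipid domes over the holes and an unchanged linker total.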